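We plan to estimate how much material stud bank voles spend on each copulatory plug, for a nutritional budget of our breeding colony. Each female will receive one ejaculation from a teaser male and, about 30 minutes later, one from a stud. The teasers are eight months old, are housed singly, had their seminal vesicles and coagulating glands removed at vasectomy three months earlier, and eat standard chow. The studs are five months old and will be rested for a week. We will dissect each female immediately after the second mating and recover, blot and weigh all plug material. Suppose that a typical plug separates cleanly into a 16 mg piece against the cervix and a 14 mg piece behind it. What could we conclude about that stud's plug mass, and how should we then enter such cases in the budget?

Do two pieces mean two males? That is tempting, because the first male's deposit should lie against the cervix, leaving the stud with the 14 mg behind it. But could this teaser make a plug? Vasectomy alone would leave that ability intact. These males, however, also lack the seminal vesicles, which supply the bulk protein, and the coagulating glands, which supply the enzyme that crosslinks it.

Could stored secretion or regrowth explain it? The stores left with the glands three months ago, and excised glands do not regenerate. A surgical remnant is conceivable, but I would not expect one to outproduce an intact, rested stud. Neither age, single housing nor chow can replace the missing organs.

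What else does the teaser leave behind? He can still contribute a little prostatic and bulbourethral fluid, and the female adds mucus and shed cells. Traces could be caught in the plug, but I cannot see them forming a separate 16 mg solid that survives blotting.

Does the clean separation require two sources? No, because material delivered in pulses and setting quickly can form a seam, and a plug can also part during withdrawal or dissection. Position and a boundary are much weaker evidence of origin than which male has the glands. Could much have been lost? Immediate dissection and recovery of all material leave little opportunity.

Might the teaser affect the stud instead? Male rodents can adjust their ejaculates to cues of a rival, so a recently mated female could elicit a different investment from an unmated one. That possibility concerns how widely the figure applies, but it does not change who made this plug.

What, then, do I conclude? I am highly confident that both pieces are the stud's, giving 16 + 14 = 30 mg of blotted wet plug. I would enter each such case as one stud ejaculation at the combined mass, without excluding it or subtracting a teaser share. My one precaution is to label the value as measured in recently mated females, in case routine pairings elicit a somewhat different amount.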